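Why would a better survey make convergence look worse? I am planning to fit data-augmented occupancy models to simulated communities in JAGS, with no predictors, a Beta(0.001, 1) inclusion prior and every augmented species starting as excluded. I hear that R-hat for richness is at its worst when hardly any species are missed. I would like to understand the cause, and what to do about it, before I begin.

The effect is real in that setup, and long runs can fail to remove it. The probable cause is that the indicators switching unseen species in and out mix very slowly. R-hat might also overstate matters when richness barely varies.

Start an additional chain with augmented species included, give it equal burn-in, and tabulate each chain's richness. Verify separately that community-level occupancy and detection converge. If they do, and all chains rest near the observed count with only fleeting departures, report the distribution and R-hat. If chains linger at different totals, say so and withhold the interval.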